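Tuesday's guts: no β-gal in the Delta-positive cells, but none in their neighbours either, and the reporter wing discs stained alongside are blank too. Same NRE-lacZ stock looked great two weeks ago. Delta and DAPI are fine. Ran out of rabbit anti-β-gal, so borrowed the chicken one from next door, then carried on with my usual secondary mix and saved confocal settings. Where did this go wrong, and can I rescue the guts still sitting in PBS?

Almost certainly it's the secondary. Your usual mix has anti-rabbit, which won't recognise chicken IgY, so the β-gal primary went undetected. That explains the blank discs alongside good Delta and DAPI.

The guts should be rescuable if they've been kept cold, as the primary should still be bound. Block for 30 minutes in PBS with 0.1% Triton and 5% serum, then add anti-chicken IgY at about 1:500 for two hours at room temperature or overnight at 4°C, in the dark. Next door probably has some. Choose the same fluorophore as your usual anti-rabbit so it stays clear of Delta, wash three times for 15 minutes, and mount. Reset the gain, since your saved settings were for a different antibody.

Try a few guts first, with any spare discs as a positive control. If they stay blank, reincubate overnight with the chicken primary at the dilution your neighbours use, repeat the secondary, and check the confocal channel with your slide from two weeks ago. If that slide is bright and the restain still fails, suspect the borrowed aliquot and restain with fresh rabbit antibody.

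The rescued guts will be fine for scoring positive cells, but don't compare their intensities with the rabbit-stained batch.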